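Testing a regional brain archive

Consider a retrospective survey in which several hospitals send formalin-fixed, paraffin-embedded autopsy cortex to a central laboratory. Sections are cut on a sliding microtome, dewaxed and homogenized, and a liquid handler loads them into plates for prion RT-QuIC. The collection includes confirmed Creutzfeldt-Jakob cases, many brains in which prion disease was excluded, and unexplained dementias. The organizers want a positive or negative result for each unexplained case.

Most people would load concentrated homogenate, since fixation weakens seeding, and count any reaction. Dewaxed brain does amplify at 10⁻² to 10⁻³ tissue, largely escaping the inhibition seen with frozen brain. However, in some laboratories negatives react there too.

Begin at the microtome. Trim each block's face with a new blade, then collect sections with a second new blade. Recut and retest reactive negatives this way before choosing settings. Chance reactions may disappear on repetition, whereas transferred prions can react again.

Next, titrate strong and weak positives from 10⁻² to 10⁻⁸ beside dozens of identically processed negatives, matching formic acid exposure. Adopt the single dilution that separates them best. The first candidate is 10⁻⁴ tissue, or 1:1,000 of a 10% homogenate.

At fixed reader settings, average four wells' peak fluorescence. A positive must exceed the negative samples' mean plus five standard deviations, with at least two wells rising. A lone rising well calls for four more, judged with the originals, and a clean recut.

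Verify these settings on independent known blocks. Because dilution can lose weak cases, refer samples reacting only when concentrated for immunohistochemistry.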